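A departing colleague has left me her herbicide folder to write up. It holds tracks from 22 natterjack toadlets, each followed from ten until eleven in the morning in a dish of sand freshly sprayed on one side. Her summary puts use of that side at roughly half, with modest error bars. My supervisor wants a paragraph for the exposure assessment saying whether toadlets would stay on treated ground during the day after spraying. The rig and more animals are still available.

I am being asked about a day, and these tracks cover an hour. It is tempting to treat the lower confidence limit as the most avoidance there could be, but it applies only between ten and eleven. Toadlets that seem indifferent at first can end up spending a quarter of the day or less on treated sand, perhaps because they settle elsewhere. Reanalysing her tracks cannot recover hours that were never filmed.

For now my paragraph will read: "No avoidance was detected during one hour of observation. The test was too short to establish whether the herbicide is avoided."

Then I will rerun it around the clock, with infrared for the night and four scored positions an hour. Omitting those near the midline, I will express each toadlet's treated-side positions as a percentage of its remaining positions and apply a Wilcoxon signed-rank test against 50%.

Support for a one-day duration comes from a single species, so I will verify that ours cross between sides, plot occupancy by hour and cumulatively, and film longer if it has not levelled out. The assessment must also say that avoidance could be weaker on natural soil.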